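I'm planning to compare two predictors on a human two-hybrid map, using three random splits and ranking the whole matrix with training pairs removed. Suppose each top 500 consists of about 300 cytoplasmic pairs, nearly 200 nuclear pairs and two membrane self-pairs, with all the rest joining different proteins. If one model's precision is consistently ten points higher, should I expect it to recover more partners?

Most people would worry about rewarding memorised examples, but your training pairs are out of the ranking.

You are also pooling two classes with very different odds of success, which can make a preference for the easier class pass for skill. Self-pairs are positive far more often than other pairs, so a list packed with them can validate beautifully and contain almost no partners. That is why one counts them and, when they are plentiful, scores the diagonal separately.

The effect needs many places on the list, however, and yours get two in 500. Replacing both could move precision by at most 0.4 percentage points, which can't explain ten. Yes, expect the leader to recover more held-out partners, and report the comparison as planned.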